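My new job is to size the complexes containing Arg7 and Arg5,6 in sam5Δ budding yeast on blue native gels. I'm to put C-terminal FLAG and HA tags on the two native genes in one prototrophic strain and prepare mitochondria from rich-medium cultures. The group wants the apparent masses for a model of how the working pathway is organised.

Bands from double-tagged cells may come from a failing pathway. In at least one background, this very pair makes sam5Δ cells need arginine, though each tag alone is tolerated. Rich medium would hide that, and passing in another genotype wouldn't clear it.

To use both tags, I'd need two independent, verified isolates to match untagged and both single-tagged sam5Δ controls, washed and spotted on minimal plates with and without 1 mM arginine. But sizing needs only one tag per lane. I'll run single-tagged strains side by side.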